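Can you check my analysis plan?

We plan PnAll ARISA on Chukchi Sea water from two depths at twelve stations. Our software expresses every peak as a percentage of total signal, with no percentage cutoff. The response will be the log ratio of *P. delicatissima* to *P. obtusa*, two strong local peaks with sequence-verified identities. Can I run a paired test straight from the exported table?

One primer pair defines your total, and markers taken into new communities often collect unintended members. That distorts an answer when those members enter the quantity being compared. In Arctic water, PnAll amplifies *Fragilariopsis oceanica* at 190 bp, and possibly other genera, inflating richness and shrinking each true species' percentage.

That may well happen in your samples. However, both of your percentages have the same denominator, which cancels in their ratio. Values of 40% and 20% give two, and so do 20% and 10%.

Use the table as exported. Divide the 168 bp value by the 147 bp value in each sample, take logarithms, and compare depths paired by station.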